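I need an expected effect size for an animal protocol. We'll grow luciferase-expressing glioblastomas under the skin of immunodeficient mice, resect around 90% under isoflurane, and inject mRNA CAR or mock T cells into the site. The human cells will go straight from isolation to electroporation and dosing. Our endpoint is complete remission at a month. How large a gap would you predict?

Start with how much you're doing to the control animals. A sham that brings about the desired outcome spends the range you need for detecting a benefit. In narcoleptic mice, merely fitting a brainstem cannula and running in vehicle can all but eliminate attacks, possibly because of stress, so even a good suppressant would seem to do nothing.

Your sham puts unexpanded T cells directly onto a small remnant, and every tumor they clear is one on which the CAR can't improve. I'd predict little or no advantage, which a reviewer could mistake for an inactive receptor.

Such cells can clear roughly 80–100% of these tumors without any CAR. The mechanism is unknown and the estimate loose, but plan on 85–90%. Even distinguishing 95% from 85% would take about 140 mice per arm.

Write the protocol around tumor burden on days 2–8 instead. Scan postoperatively and every second day, and compare changes in log signal with same-donor mock cells. Think about expanding for five days, too, since fewer controls then remit. That window comes from two doses of expanded cells, so pilot your donor and regimen to confirm it and obtain the variance for your sample size.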